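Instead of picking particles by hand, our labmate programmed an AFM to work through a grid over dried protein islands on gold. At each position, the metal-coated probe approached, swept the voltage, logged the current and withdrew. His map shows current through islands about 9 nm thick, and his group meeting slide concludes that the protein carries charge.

That conclusion is premature, because a grid of sweeps is as vulnerable to leakage as a single one. Insulators can appear to conduct up to roughly 20 nm above the gold. Reports differ, with much lower limits on some instruments, so he must test this one. He should run the identical routine on insulating and conducting reference particles on gold, then plot zero-bias slope against measured contact height. An island's current can be credited to protein only above the height where the insulator drops into noise and the conductor remains high.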